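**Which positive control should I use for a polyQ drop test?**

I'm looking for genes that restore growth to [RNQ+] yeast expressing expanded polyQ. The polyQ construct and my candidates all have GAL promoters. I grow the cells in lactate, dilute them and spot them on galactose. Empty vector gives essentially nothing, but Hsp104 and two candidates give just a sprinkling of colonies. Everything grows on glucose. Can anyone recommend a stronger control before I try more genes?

**Best answer:** Keep Hsp104 and change the preculture. PolyQ aggregates within hours, so a suppressor induced alongside it starts too late for most cells. Give fresh transformants a night in selective 2% galactose, match densities, then spot. Look for uniform growth while identically treated vector remains inhibited.

Also count that sprinkling. Colonies that keep appearing with a candidate but not with vector support suppression, probably through gradual loss of Rnq1 seeds. Few genes have been examined this way, so try both precultures on your controls first, and confirm hits by retransformation.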